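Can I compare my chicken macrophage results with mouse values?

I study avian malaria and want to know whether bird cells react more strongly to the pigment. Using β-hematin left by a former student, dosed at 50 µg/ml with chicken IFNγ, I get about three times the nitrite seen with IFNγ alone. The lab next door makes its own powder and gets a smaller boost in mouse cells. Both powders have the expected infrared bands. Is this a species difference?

You cannot tell yet, because the powders could account for the gap. Infrared bands identify β-hematin at any crystal size. Hurried precipitation tends to yield aggregated nanocrystals, and in a mouse line these amplify IFNγ-driven nitric oxide about threefold, against about twofold for an equal weight of parasite-sized crystals. Those magnitudes may not transfer to birds.

Put both powders under a scanning electron microscope and look for uniform crystals of 0.8–1.0 µm. Also collect Cu Kα powder patterns. After allowing for instrument broadening, the (031) and (131) peaks should be about 0.3° wide at half maximum, while 0.8° points to nanocrystals. Remake failed material with stirring, dropwise acid addition and unstirred annealing at 70°C.

Next, give both species one passing batch at 5, 25 and 50 µg/ml, with and without their own IFNγ. Express 24-hour nitrite relative to IFNγ alone.

Before drawing conclusions about malaria, include natural pigment matched for heme. Limited evidence suggests that it can outdo acid-precipitated powder of unknown size, so even your stronger response could be an underestimate.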